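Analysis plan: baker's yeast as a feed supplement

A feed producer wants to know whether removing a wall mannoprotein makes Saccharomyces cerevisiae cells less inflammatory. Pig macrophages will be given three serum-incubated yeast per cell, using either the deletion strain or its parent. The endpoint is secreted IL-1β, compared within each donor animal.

Our primary comparison will be at matched intracellular loads, since a milder yeast eaten in greater numbers could look identical to its parent. We will titrate each strain, with and without opsonization, and record IL-1β at every dose. In companion wells, we will stain yeast in different colors before and after permeabilization, counting those bearing only the later color as ingested. We will credit uptake only if matching loads changes the gap between strains, because yeast can also signal from the macrophage surface and opsonization may itself reduce secretion.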